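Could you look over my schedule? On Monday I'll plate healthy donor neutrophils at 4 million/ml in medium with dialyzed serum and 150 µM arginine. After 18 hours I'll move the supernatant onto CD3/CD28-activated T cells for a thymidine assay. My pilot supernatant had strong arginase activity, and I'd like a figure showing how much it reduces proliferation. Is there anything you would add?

Add later harvests, because your 18-hour medium will probably raise proliferation. A small stimulant leaves neutrophils within minutes, while arginase needs around two to three days of conditioning to outweigh it. Strong enzyme activity doesn't mean the arginine is gone.

Collect parallel wells at 30 minutes and 24, 48 and 72 hours, then express counts relative to the same donor's activated medium control. Expect enhancement through Tuesday's harvest and suppression from Wednesday's or Thursday's. Plot the whole series, since that timing has limited support and could shift in your hands.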